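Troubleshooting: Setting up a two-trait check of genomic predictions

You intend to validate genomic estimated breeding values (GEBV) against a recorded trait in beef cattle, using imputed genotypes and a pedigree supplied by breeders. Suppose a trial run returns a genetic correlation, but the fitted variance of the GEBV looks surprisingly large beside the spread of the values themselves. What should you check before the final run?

First check. See whether the parameter file fixes the GEBV residual variance near zero. That setting assumes a heritability of 1, as expected for an error-free sum of marker effects under a correct pedigree. In beef cattle with imputed genotypes and recorded pedigrees, estimated GEBV heritability can be as low as about 0.4, although some populations stay near 1. The constraint forces all GEBV variation into the additive term, whether or not it follows the pedigree.

Procedure.

1. Keep genotyped animals that were outside the training set, and remove those that do not match the pedigree.
2. Construct the relationship matrix using three or more ancestral generations where available.
3. Pre-adjust the phenotypes and delete single-record contemporary groups.
4. Specify a mean for the GEBV and contemporary group for the phenotype. For 200-, 400- and 600-day weights, add maternal genetic and permanent environmental effects.
5. Release the GEBV residual variance, which is the essential change. Estimate it by bivariate REML together with the phenotype's residual variance, both additive variances and the additive covariance.
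6. Estimate the residual covariance only if some animals have both a GEBV and a phenotype. Steps 5 and 6 add at most two parameters.
7. Divide the GEBV additive variance by its additive plus residual variance to obtain its heritability.

Reading the output. A heritability close to 1 with a small standard error means the near-zero residual was adequate. A value clearly below 1 shows variation that does not follow the pedigree. Genotyping, imputation and pedigree errors are possible sources, and weak pedigree links could also push real genetic variance into the residual. Examine parentage, sample identity, imputation and relatedness before attributing a low value to any one of them.

Final run. Leave the residual free, and publish GEBV heritability and the genetic correlation together, with their standard errors.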